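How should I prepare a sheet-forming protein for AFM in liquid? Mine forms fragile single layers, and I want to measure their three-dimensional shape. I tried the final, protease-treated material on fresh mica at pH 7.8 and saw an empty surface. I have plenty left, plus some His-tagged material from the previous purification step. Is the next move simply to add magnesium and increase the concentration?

Use the His-tagged material, at pH 6.5 and without divalent cations. Mild acidity gives the tag more positive charge, allowing it to tether the sheet to negative mica while probably leaving space for bending. Your cleaved protein has lost that anchor. Magnesium and heavier loading may well produce sheets, but they can lie flat and hide the shape you want.

Apply roughly 50–100 ng and rescan for up to an hour. Aim for separate islands, with bare mica as your height reference. If the surface stays empty, drop half a pH unit or add slightly more protein, since coverage can rise abruptly. Skip glutaraldehyde, which can disrupt sheets, and do not average successive scans, because patches remodel.

A layer standing somewhat taller than the protein's structural thickness is consistent with tethering. Draw profiles across single islands, where relief well below one protein thickness argues against stacking.

Support for this approach comes from one protein family, so try another linker or a short lysine tag if you can. Some proteins stay flat even when tethered.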